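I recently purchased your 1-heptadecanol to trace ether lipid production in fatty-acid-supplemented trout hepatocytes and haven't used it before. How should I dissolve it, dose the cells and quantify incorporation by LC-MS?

Dissolve it in ethanol at 10 mM (2.56 mg/mL) in a glass vial, warming to 37 to 40 °C and vortexing until clear. It can crystallize in the cold, so make it fresh or fully redissolve it before each use.

I'd start at 20 µM for 24 hours, which gives 0.2% ethanol. Mix the stock into warm medium containing 0.5 to 1% fatty-acid-free BSA, then cool it to your culture temperature, typically 15 to 18 °C, and check for crystals before dosing. Pilot 5, 10, 20 and 40 µM at 6, 24 and 48 hours, and choose conditions where viability holds and incorporation is still linear. Include no-label and label-only controls in triplicate, with ethanol and BSA matched throughout.

Wash one to two million cells with cold buffer, add deuterated ether PC and plasmalogen PE standards, and extract with MTBE and methanol containing 0.01% BHT. Avoid acid, which destroys plasmalogens. Dry under nitrogen and reconstitute in about 100 µL of 1:1 isopropanol and methanol.

Use a C18 column with a gradient from acetonitrile/water to isopropanol/acetonitrile, with 10 mM ammonium formate. Target PC and PE carrying O-17:0 or P-17:0 chains, especially with 22:6, 20:5 and 18:1. In positive mode, PC gives a fragment at m/z 184, and P-17:0 PE gives a chain-specific one at m/z 378. Divide peak areas by the matching standard, normalize to protein and subtract the no-label background, since fish contain natural odd-chain lipids.

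Confirm identities by retention time, accurate mass and MS/MS. Odd-chain ether lipids sit only 0.036 Da from common diacyl species, and hepatocytes also oxidize heptadecanol to 17:0 fatty acid, which enters acyl chains. If background is too high, switch to deuterated hexadecanol.

Report labeled ether PE and PC separately. Palmitate can lower labeled ether PC with little effect on PE, so PC alone or a sum could wrongly suggest pathway inhibition. With palmitate, use an abundant PE marker such as P-17:0/22:6, also reported as PE(O-39:7), as your main readout. Trout cells and other fatty acids may behave differently, so check both classes with and without supplement in your pilot. Measure the unlabeled ether lipids as well, since labeling can fall without the total pool falling.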